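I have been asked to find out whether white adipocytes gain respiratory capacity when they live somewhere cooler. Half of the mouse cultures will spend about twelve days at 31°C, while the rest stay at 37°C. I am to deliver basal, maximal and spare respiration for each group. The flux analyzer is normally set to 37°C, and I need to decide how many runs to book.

My instinct is to book one run, since a common temperature seems fair. But warming appears to drive cool-adapted cells close to their ceiling, and controls respire faster when warm too. I would expect to catch the roughly 2.5-fold basal rise, yet I could miss a higher maximum that is plain at 31°C. I might then wrongly report that adaptation had eaten into the reserve.

So I need runs at both 31°C and 37°C, with the two culture groups side by side in each. I will equilibrate for about 90 minutes without CO2 at the run temperature and titrate FCCP in all four conditions, starting from 1 µM. Cell numbers will drift over twelve days, so I will normalize to DNA.

For every well, I will take the rotenone/antimycin rate off the initial and peak rates. The gap between those corrected values is spare capacity. Then I will compare groups within each run and test the culture-by-assay temperature interaction for each parameter. This masking is known from just one laboratory, so I must measure its size here.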